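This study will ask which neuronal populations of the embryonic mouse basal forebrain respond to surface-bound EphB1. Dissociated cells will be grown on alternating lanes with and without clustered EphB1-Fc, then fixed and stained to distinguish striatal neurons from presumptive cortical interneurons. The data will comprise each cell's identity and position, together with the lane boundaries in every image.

Two coatings will be compared in parallel: 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody, and 50 µg/mL with 80 µg/mL. The first alone is insufficient because it repels interneurons while leaving striatal neurons evenly distributed, although they accumulate on the second. Both reagents rise together because their separate contributions are unknown. Each coating will have an Fc-only control of equal molarity and antibody concentration.

For each population, we will divide the proportion of cells on coated lanes by the proportion of area those lanes occupy, and compare this ratio with its control. Populations will not be pooled, as opposite preferences could cancel.

A population that stays even on both coatings will be reported as having no preference at those doses, and its Src phosphorylation at tyrosine 418 will be compared on and off the lanes. Accumulation will not be described as stopping, and motility will be tested separately.

A preference confined to the higher coating will prompt an artefact check if controls also shift. If they remain even, we will use that coating.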